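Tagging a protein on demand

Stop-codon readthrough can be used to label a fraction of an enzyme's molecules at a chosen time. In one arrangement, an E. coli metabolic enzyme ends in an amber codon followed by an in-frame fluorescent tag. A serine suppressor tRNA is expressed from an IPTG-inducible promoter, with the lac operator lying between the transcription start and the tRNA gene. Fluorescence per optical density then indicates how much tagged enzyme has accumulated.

The operator becomes part of this tRNA's transcript and may prevent tagging altogether, because RNase P cannot be assumed to remove a foreign leader. Separate operator and tRNA with a hammerhead ribozyme. Match its 5′ arm to the tRNA's initial bases by complementarity, and omit any spacer, so that cleavage exposes the exact mature 5′ end. Such rescue is documented only for one other promoter and tRNA, and native leaders remain unevaluated. Therefore measure tagging with a functional ribozyme, a catalytic mutant and no ribozyme, each with and without IPTG.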